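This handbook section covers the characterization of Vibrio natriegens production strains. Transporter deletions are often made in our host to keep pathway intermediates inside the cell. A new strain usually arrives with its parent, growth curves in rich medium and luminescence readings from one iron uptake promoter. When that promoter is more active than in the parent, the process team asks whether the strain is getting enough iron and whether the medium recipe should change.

Base the decision on several Fur targets and a cpxR deletion. Steps 2 and 4 matter most. In efflux-deficient V. cholerae grown in LB, the Cpx envelope stress response raises hutA while other Fur targets remain unchanged, so one bright reporter can falsely suggest starvation. A supplementation test is no safeguard, because iron also turns Cpx off, as does loss of siderophore synthesis.

1. Establish which regulators besides Fur control your promoters. The V. cholerae evidence comes from a single background in mid-log LB, and our host may be wired differently.

2. Measure about four Fur targets from separate operons under identical conditions. Divide each density-normalized mutant signal by the parental signal. Shortage predicts a coordinated rise, whereas an isolated rise points to another regulator.

3. Run a cpxP reporter in parallel. This shows whether the transporter deletion has activated Cpx.

4. Delete cpxR from both parent and mutant, and read each elevated reporter in all four strains. This tests whether Cpx causes the increase. If the difference disappears and the other targets are flat, assign it to Cpx. If several targets remain elevated, Fur derepression is supported.

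5. Treat cultures for an hour with dipyridyl, starting near 130 µM, with and without equimolar iron. This confirms that the reporters can detect limitation. Include the cpxR deletions, because chelation can activate Cpx and a Cpx target can also respond to iron independently.

6. Compare growth in low-iron and supplemented medium, with and without siderophore synthesis. If stopping synthesis restores growth, suspect toxicity from retained siderophore, since stopping it would not repair failed uptake.

Record iron status as undetermined while only one reporter is available. With a flat panel and a CpxR-dependent signal, record no evidence of iron limitation in the medium tested. Repeat the work in production medium before advising on its recipe.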